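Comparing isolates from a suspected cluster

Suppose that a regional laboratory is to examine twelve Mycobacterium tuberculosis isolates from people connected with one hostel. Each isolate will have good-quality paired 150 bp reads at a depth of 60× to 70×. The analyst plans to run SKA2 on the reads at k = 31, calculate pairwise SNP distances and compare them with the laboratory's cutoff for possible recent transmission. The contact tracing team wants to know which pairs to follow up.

Build these isolates with the default minimum k-mer count of 5. That setting should be matched to sequencing depth, and for good short reads at about 60× the default is the right one.

The filter exists because sequencing errors create k-mers that appear only once or a few times. It causes trouble when true k-mers are also scarce. At about 20× it discards most real SNPs, so isolates look too similar and may be falsely linked. This is why, at about 30× or less, one uses `ska cov` to choose a lower count, such as 3.

The hostel isolates are well clear of that range. For read length L, mean k-mer coverage is at most depth × (L−k+1)/L. Even the shallowest gives 60 × 120/150 = 48, three times the figure at 20×. Quality filtering lowers this somewhat, but true split k-mers still pass comfortably while errors are removed. Expect recall of around 95%, a figure based on simulated reads.

The procedure is therefore the ordinary one.

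1. Prepare a tab-separated file, `isolates.tsv`, with one line per isolate giving its name and its two read files.

2. Run `ska build -f isolates.tsv -k 31 -o hostel`. Leaving out `--min-count` applies the default.

3. Run `ska distance hostel.skf` to obtain the SNP distance for every pair.

4. Sort the pairs by distance and compare each with the laboratory's cutoff, recording the depth, k and count setting alongside the table.

5. Send the pairs that fall within the cutoff to the contact tracing team as candidates for follow-up, using the distances from this default build.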